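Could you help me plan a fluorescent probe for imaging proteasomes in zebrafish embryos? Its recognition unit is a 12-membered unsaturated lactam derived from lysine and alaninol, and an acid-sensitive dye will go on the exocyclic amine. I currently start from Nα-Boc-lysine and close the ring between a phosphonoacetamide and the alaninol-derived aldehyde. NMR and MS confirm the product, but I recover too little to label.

The most useful change is to put 2,4-dimethoxybenzyl (Dmb) on lysine's ε-nitrogen before attaching the phosphonate. Resist placing it on the alaninol nitrogen to bend the backbone. So close to the aldehyde, it may prevent closure, apparently for steric reasons. Evidence for that is limited, so pilot your substrate first.

Switch to Nα-Cbz-lysine, since Boc tends to cyclize less well. Alkylate it using 2,4-dimethoxybenzaldehyde (1.3 equivalents) and NaBH₃CN in methanol with acetic acid, overnight at 40 °C. Follow with diethylphosphonoacetyl imidazolide (2 equivalents, Na₂CO₃, aqueous dioxane), then alaninol (PyAOP, DIPEA).

On the day of closure, oxidize for 90 minutes with Dess–Martin reagent (1.2 equivalents) in dichloromethane, washing afterward with thiosulfate and bicarbonate. Drip the aldehyde over two hours into 2.2 equivalents of zinc triflate, 1.2 of TMEDA and 4 of triethylamine in THF. Aim for 5 mM and stir at ambient temperature until morning.

Once MS confirms monomer, cleave Dmb and Cbz with TFA/thioanisole (9:1, 50 °C, four hours). Attach the dye last, so that it never meets the acid.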